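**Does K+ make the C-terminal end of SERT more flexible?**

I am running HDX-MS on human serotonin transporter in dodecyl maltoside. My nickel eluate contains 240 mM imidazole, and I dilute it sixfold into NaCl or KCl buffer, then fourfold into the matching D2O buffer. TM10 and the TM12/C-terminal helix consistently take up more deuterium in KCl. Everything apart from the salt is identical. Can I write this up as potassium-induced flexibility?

**Accepted answer**

An additive present equally in two samples cancels only if both protein states respond to it equally. Imidazole can raise SERT uptake in K+ with little effect in Na+, and both your regions are among those affected. You have 40 mM during equilibration and 10 mM during labeling, so your consistent result could be a consistent bias.

Dialyze into each salt, preserving detergent and lipids, and make sure ligand still binds. This also clears any sodium from the eluate out of your K+ sample. Now measure both salts with and without those imidazole concentrations at identical pH. For each peptide and time, compute:

Bias = (K+ uptake − Na+ uptake) with imidazole − (K+ uptake − Na+ uptake) without it.

Compare this with replicate error, ideally at neighboring time points, and claim only the increase that survives removal.

Location alone does not prove an artifact. The evidence is narrow, and a short intracellular stretch of TM12 can respond to K+ itself. Until you have the controls, report the increases and the residual imidazole, and leave the cause open.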